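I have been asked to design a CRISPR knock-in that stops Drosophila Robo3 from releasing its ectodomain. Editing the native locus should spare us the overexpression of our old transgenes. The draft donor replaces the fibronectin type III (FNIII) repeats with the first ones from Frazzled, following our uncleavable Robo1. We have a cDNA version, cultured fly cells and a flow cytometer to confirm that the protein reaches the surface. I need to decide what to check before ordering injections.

The donor's boundaries come from Robo1, and nobody here has located the cut in Robo3. In cultured cells, this replacement leaves Robo3 cleavage unchanged and removes detectable binding to RPTP69d, which raises its surface level. A knock-in would encode that same protein. I could get weak repulsion from a surface shortage and blame it on shedding. The evidence is limited to one chimera in culture, so I will include our draft construct in my checks.

1. I will tag wild-type Robo3 with extracellular HA and cytoplasmic GFP, then blot cells and medium. Deglycosylated fragments run beside truncation standards should locate the cut. Inhibitors and knockdown will test whether the Robo1 protease is involved.

2. I will make several short deletions or equal-length substitutions there, sparing the FNIII repeats where possible. Edits near the membrane also need care, since RPTP69d seems to bind through its own transmembrane or juxtamembrane region.

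3. On GFP blots at similar expression, I will calculate fragment / (fragment + full length). I need a clear drop from wild type, plus less HA-tagged ectodomain in the medium.

4. I will test co-immunoprecipitation with both Slit and RPTP69d, using the draft chimera as the expected negative for RPTP69d.

5. On the cytometer, I will stain intact cells for HA without detergent and divide that signal by GFP, subtracting background from each. I will run every candidate with and without added RPTP69d. The ratio must rise as it does for wild type. Simply counting HA-positive cells could pass a receptor that has lost this regulation.

6. Only an edit that passes everything goes into the donor, and I will recheck cleavage in the edited flies' neural tissue.

This route is a proposal and may yield no clean allele. If resistance always costs partner binding, I cannot assign the phenotype to shedding alone.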